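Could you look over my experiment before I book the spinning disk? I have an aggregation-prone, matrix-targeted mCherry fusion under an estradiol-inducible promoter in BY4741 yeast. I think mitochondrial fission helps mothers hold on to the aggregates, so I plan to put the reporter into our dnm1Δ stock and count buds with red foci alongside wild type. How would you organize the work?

I would build two more strains before booking anything. With DNM1 alone deleted, unopposed fusion makes nets that concentrate aggregates. You could see equal or better retention and abandon a correct hypothesis.

Starting from your dnm1Δ stock, delete FZO1 for the main test, since that combination remains tubular. Separately delete MGM1 to get a tubular strain thought to have a broken-up matrix. This order protects mitochondrial DNA. Add the reporter last, and film a green mitochondrial marker at ten-second intervals to check shape and lack of fission. Bring the single mutant along only to show what nets do.

Give estradiol for about 90 minutes so that several foci form, then follow their number and spread for another 90 minutes or longer. Score bud inheritance in 150–300 cells per strain, also comparing mothers that began with equal numbers of foci.

If you are right, dnm1Δ fzo1Δ should cluster slowly and pass on more, while dnm1Δ mgm1Δ should barely cluster and pass on the most. Describe that as a remodeling effect, because fusion is gone too.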